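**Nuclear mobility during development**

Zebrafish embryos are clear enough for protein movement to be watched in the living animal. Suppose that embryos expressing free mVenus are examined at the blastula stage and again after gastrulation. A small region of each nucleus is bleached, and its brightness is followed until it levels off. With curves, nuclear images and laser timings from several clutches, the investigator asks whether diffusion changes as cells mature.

A standard single-coefficient formula can suggest a change even when most molecules move exactly as before. A slow few percent would suffice, because they stay under the laser and bleach most heavily. Laboratories differ on whether free fluorescent protein has this pool, so test each stage. Model the true bleach duration and imaging delay inside the nuclear outline, and begin by fitting one component to the whole curve. Admit a second only if it removes a residual pattern that recurs across clutches, especially in early frames. Then compare stages on fast coefficient and pre-bleach slow fraction separately, treating the pool as descriptive.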